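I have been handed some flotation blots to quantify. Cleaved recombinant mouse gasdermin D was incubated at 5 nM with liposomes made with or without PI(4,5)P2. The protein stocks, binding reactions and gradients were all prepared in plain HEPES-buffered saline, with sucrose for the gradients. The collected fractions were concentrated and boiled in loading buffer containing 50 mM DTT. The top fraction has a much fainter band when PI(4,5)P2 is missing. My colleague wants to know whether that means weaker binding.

I should divide the top fraction's signal by the total across fractions, using background-subtracted, unsaturated bands adjusted for loading, and compare the lipids across replicates. Does the DTT matter? Reductant present while nanomolar gasdermin D meets membranes can suppress binding, although labs disagree and I would check such a buffer with and without it. Here it was added after the fractions were collected, too late to change what floated. I will quantify as usual and read a reproducibly smaller floated share as weaker binding.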